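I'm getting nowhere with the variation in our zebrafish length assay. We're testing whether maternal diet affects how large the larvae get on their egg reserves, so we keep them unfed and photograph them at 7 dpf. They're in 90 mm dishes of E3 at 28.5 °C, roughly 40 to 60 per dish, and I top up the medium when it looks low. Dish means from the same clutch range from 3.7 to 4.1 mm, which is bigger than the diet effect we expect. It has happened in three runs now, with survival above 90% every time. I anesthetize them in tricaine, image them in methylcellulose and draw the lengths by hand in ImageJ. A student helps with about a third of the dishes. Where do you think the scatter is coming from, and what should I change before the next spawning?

I'd suspect the measuring first, since two people are handling different dishes and 0.4 mm is a lot for unfed siblings. Including the caudal fin fold in some tracings but not others could explain about half of that, and a changed zoom or tilted larvae could supply the rest.

You can test this with your existing images. Plot dish means by person and imaging session, then both measure the same 30 coded images. If you disagree, it's the tracing. If you agree but one person's dishes still differ, check calibration and mounting. Measure from snout to notochord tip, lock the zoom, photograph a micrometer each session, and mount larvae laterally with the eyes superimposed. Image promptly, a few at a time, because drying methylcellulose can shrink them.

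Next likeliest is dish conditions. Density varies by half, and topping up lets salts and waste accumulate unevenly. Check whether length tracks larval count. Use exactly 30 larvae in 30 mL, keep lids on, and replace most of the medium daily. Incubator gradients can also matter, so rotate positions and avoid stacking.

Before the diet run, try six dishes from one clutch this way. If the scatter persists, rear larvae individually in 24-well plates with diets mixed across each plate. I'd also image at 5 dpf, since by day 7 the yolk is essentially gone and starvation adds noise.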